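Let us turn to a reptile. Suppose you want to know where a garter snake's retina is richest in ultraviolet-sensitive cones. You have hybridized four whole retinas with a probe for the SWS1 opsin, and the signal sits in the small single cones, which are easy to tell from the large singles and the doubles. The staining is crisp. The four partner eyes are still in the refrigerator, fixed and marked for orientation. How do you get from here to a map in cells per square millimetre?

Take your densities from the unhybridized partner eyes, and use the probe only to establish which cells to count. Hybridization is harsh and appears to strip photoreceptors from the retina. The survivors can stain beautifully, so crisp signal tells you nothing about how many have gone. Counting them can give low densities, and patchy loss can move the peak.

First, compare fluorescence with brightfield in intact patches of every region. Confirm that virtually all small single cones, and no others, are positive. Then mount the partner retinas photoreceptor side up and count small singles by shape at about 200 systematic random sites. Divide each count by the frame area in mm², and smooth with a Gaussian kernel matched to your grid spacing.

The evidence for this loss is limited and comes from fish, so check your snakes by dividing labelled density by morphological density in each region. Ratios below one suggest loss or failed labelling, although shrinkage can hide both. If only a localized subset of small singles is positive, map the label in several animals and report probable underestimates.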